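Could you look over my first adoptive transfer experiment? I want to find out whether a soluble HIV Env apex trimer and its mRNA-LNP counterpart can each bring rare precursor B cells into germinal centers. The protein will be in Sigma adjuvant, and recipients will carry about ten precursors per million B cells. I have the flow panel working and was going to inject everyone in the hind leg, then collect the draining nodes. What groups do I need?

Most people would give both vaccines intramuscularly to remove a variable, but doing so can produce a false negative for the protein. Apex trimer in this adjuvant may yield next to no donor response or specific antibody from muscle, although that same amount primes intraperitoneally.

I would set up three groups, all dosed 24 hours after transfer.

1. Your real protein test is intraperitoneal, and you harvest the spleen. Add 100 μL of adjuvant to 10 μg of trimer in 100 μL of PBS, and mix for at least 25 minutes first.
2. Your mRNA group gets 10 μg in 100 μL total across the thighs, within approved limits, and you harvest inguinal nodes.
3. Your route control gets intramuscular protein, also with a node harvest.

Compare the donor share of germinal center B cells at day 13, treating differences as differences between regimens. If the first group looks blank, check epitope-specific IgG and intraperitoneally immunized mice carrying about 100 precursors per million before believing it. This advice rests on a single formulation, so let groups 1 and 3 tell you how yours behaves.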